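Is it "cannot", or only "not under these conditions"? A bacterial toggle switch remembers exposure to a chemical inducer. At the customary dose it misses brief pulses, but at several times that dose it can record them, probably because its repressor is disabled sooner.

The yeast complex CORVET ties membranes together. It looks idle on vesicles designed for its relative HOPS, but works when the same mixture contains much more of the lipid PI3P. Both abilities are hidden by settings inherited from an easier task.

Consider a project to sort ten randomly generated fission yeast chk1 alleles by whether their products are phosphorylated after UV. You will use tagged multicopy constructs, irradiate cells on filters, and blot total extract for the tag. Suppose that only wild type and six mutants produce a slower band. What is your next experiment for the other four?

Again, success with an easy case is setting the standard.

| System | Easy case | Possibly missed | Limit |
|---|---|---|---|
| Switch | Long pulse | Brief pulse | Inducer dose |
| Tethering | HOPS | CORVET | Lipid content |
| Blot | Wild type | Weak mutant | Detection |

Extra gene copies lower the shifted proportion, and mutation may hide the remainder, so you would overcount unphosphorylated mutants. The last column shows why the remedy is a more sensitive readout instead of more UV.

Treat all four as unresolved, since lacking a shift does not establish lacking phosphate. Immunoprecipitate each from about 10 mg of protein, before and after damage, then blot for phospho-S345 and the tag. Score repeatable induced bands as positive, however weak. Trust a blank only when recovery is comparable to wild type, wild type responds, and S345A and empty vector show nothing.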